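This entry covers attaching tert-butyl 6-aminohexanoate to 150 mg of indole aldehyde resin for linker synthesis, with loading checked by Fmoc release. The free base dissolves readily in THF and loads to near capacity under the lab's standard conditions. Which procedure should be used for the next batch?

1. Check the building block. Poorly soluble, unprotected ω-amino acids need acetic acid/methanol, where molecular sieves give much higher loading than trimethyl orthoformate. This ester dissolves and already loads well, so there is nothing to fix.
2. Form the imine in THF with orthoformate as usual, since it removes water without extra solids to separate.
3. Carry out the standard reduction, vented in the hood, to make the attachment permanent.
4. Wash, Fmoc-protect a sample and measure release to set the next coupling's quantities, then continue the synthesis.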